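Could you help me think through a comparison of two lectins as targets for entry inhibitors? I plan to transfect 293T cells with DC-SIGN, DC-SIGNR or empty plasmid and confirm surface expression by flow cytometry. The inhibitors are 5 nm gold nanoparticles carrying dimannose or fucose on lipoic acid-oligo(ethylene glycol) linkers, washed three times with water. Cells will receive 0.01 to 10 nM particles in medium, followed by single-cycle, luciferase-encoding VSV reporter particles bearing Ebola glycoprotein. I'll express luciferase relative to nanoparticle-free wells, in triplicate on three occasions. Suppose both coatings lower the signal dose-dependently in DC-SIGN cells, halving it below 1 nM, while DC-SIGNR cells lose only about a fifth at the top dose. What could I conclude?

Luciferase reports cell health as well as entry, so toxicity could mimic inhibition. However, it would have to halve output below 1 nM in DC-SIGN cells while largely sparing the same line expressing DC-SIGNR at ten times that dose. That is unlikely for washed, glycol-coated gold, even with lectin-mediated uptake. Absorption of the emitted light is also too weak: at 1 nM, absorbance is only roughly 0.01 per centimetre. Either effect could contribute to the small top-dose loss.

Ebola glycoprotein also enters 293T cells without these lectins, so background entry could hide inhibition if DC-SIGNR added little signal. Background would need to make up about four fifths of the total to disguise a complete block. Both lectins normally enhance entry substantially, and your raw empty-plasmid readings will show this directly.

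You could conclude that both coatings inhibit DC-SIGN-mediated entry in this reporter model, with half-inhibition below 1 nM particles, and are much less effective against DC-SIGNR. Its half-inhibitory concentration exceeds 10 nM, giving more than tenfold selectivity. I would only call the 20% reduction specific if it exceeds that in empty-plasmid cells.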